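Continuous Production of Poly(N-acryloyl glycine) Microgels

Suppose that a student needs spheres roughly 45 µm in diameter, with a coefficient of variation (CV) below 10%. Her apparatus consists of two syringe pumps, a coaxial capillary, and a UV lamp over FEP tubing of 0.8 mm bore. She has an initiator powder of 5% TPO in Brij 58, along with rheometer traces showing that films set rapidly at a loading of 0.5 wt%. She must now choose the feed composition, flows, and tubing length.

The film loading is a poor guide, because every milligram of TPO arrives with nineteen milligrams of surfactant. Lower interfacial tension lets the flowing oil draw the feed into a jet, which fragments unevenly. Even 0.1 wt% powder can give a size spread of half the mean diameter or more. The student should minimize the powder and let monomer concentration and exposure complete the reaction.

1. Formulate for rapid gelation. A 10 g feed should contain 2.5 g of monomer at about pH 3, with no calcium. Raising the pH delays setting, and calcium promotes satellite drops.

2. Find the smallest reliable dose. Test 0.1, 0.01, and 0.001 wt% by photorheology, continuing downward while gelation remains reliable. If testing is impractical, choose 0.001 wt%. Disperse 10 mg of powder in 10 g of water and include 100 mg of this in the 10 g feed.

3. Size the coil. Residence time is illuminated volume over total flow, and it should be 20 minutes initially, or ten film gel times if greater. For flows up to about 3.6 mL/h, 20 minutes requires 1.2 mL. Her tubing holds about 0.5 mL per metre, so 2.4 m must lie in the light.

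4. Set the flows. Begin with feed at 60 µL/h and oil between 2400 and 3600 µL/h, and confirm that drops detach evenly near the tip. Faster oil can broaden the distribution.

5. Examine the product. Calculate the CV, the standard deviation divided by the mean, from about 100 diameters in oil, and follow monomer consumption by FTIR. Turbidity or debris suggests incomplete cure, for which the first remedy is a longer coil. Fine, irregular particles call for reduced powder or flow. Joined particles suggest coalescence before setting.

These values derive from a single apparatus without added crosslinker, and the surfactant mechanism is inferred. The upper limit between 0.001 and 0.1 wt% has not been located. If a weak lamp or oxygen ingress forces her to raise the dose, she should measure the CV again after each increase.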